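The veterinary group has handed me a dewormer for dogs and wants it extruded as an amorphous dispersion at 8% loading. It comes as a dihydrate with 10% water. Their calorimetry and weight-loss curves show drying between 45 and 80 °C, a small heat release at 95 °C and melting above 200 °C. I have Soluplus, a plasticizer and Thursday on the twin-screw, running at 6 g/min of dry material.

That heat release interests me. The dried drug is probably disordered until it recrystallizes at 95 °C, and I want it surrounded by fluid polymer during that interval. If I put one blend in the hopper, it may be crystalline again before the Soluplus flows.

So the order of addition comes first. I'll melt the Soluplus and plasticizer through two upstream kneading blocks, then drop the remaining barrel and die to about 65 °C. I need to probe the melt, which may be 5–10 °C warmer, and use enough plasticizer for roughly 1,000–10,000 Pa·s.

The dewormer goes into that cooled melt from its own feeder, right before a 90° kneading block. Correcting for water, I need 6 × 0.08 / 0.90, or 0.53 g/min. I mustn't predry it, as that could create seeds.

I'm borrowing an idea supported by just one drug and matrix, so I'll run the anhydrous form identically and compare the strands between crossed polarizers. Bright specks would send me to harder mixing or lower loading before extra heat.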